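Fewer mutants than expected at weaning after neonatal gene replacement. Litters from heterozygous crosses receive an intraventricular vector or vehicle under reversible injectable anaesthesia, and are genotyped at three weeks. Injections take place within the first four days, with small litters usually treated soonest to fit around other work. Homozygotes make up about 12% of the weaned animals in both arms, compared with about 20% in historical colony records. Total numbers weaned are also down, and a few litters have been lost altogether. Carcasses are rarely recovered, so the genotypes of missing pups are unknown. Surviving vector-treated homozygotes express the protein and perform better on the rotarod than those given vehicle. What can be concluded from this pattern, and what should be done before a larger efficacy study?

The pattern suggests that something shared by both arms is killing pups, with homozygotes hit hardest. My first suspect is the injectable anaesthetic. If it is medetomidine, midazolam and fentanyl (MMF), pups under about 48 hours old can wake on reversal and die 12 to 24 hours later. That could explain the lost litters, though not by itself the shortage of homozygotes. Maternal rejection comes next, followed by injection injury or a background decline in the colony. Vector toxicity would not explain the vehicle losses.

A fall from 20% to 12% implies that homozygote survival relative to littermates has roughly halved, although this needs confidence intervals and rests on historical controls. Because small litters were treated earliest, age and litter size are confounded, so an apparent problem with small litters could really be anaesthesia at P0 or P1.

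The vector expresses and probably improves motor performance among survivors. That benefit may not extend to the more severely affected pups, and there is no evidence yet of a survival benefit.

Before scaling up, I would do the following:

- Tabulate existing losses by injection age, litter size and dam parity. Clustering at the youngest ages would support the anaesthetic explanation.
- Agree a change with your vet to brief isoflurane, or hypothermia if the mutants tolerate cold, and fix injection at one age, such as P1. If you keep MMF, treat every litter 48 to 72 hours after the last birth. That boundary is approximate and may differ in mutants, so pilot it too.
- Count, tattoo and genotype pups before treatment, so that every disappearance has a genotype. Check milk spots and survival repeatedly through the first 24 hours, then daily.
- Pilot handling only, the chosen anaesthetic alone and anaesthetic plus vehicle across several litters. Losses with anaesthetic alone implicate it or recovery, extra losses with vehicle implicate the injection, and losses throughout point to the dam or colony.
- If weak homozygotes are being outcompeted, standardise litter size or use foster dams.

Proceed once vehicle survival approaches that of handled controls. Randomise within litters, blind the rotarod testing, account for litter in the analysis and report survival for every pup assigned. If homozygotes are already scarce at birth, that loss precedes treatment and you will need more matings.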